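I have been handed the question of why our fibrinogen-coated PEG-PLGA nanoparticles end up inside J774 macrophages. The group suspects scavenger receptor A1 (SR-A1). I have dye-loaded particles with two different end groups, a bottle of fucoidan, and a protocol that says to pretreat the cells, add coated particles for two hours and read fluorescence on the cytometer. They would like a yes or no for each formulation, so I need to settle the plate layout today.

Fluorescence after fucoidan can reflect two opposing effects, because a saturating dose can stimulate particle uptake while blocking the receptor. In serum-free RAW 264.7 cells, it raises uptake of protein-free polymersomes across surface chemistries. I don't know whether my cells and polymer behave that way, but if they do, I could report a false no.

So each end group needs four conditions: bare and coated particles, each with fucoidan and with vehicle. I'll wash the cells and omit serum so that the bare particles stay bare. I'll titrate on both, including 2.5 mg/mL for 30 minutes, since a low dose could miss inhibition.

Within each biological replicate, I'll subtract the matching cell-only background and calculate R = median fluorescence with fucoidan / median with vehicle. Then I'll test the coating-by-fucoidan interaction on log fluorescence.

If bare uptake rises and coated uptake falls, that supports protein recognition. If coated uptake merely holds steady, blockade may be hidden. Similar rises give me no evidence of recognition. Before naming SR-A1, I'll check viability and surface receptor levels, then confirm by knockdown.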